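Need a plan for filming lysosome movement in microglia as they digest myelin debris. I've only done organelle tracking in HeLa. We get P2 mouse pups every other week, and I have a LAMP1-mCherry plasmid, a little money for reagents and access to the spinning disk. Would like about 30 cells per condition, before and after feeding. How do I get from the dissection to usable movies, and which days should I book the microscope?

I'd use a lysosomal dye and leave the plasmid in the freezer. Unlike HeLa, primary microglia transfect poorly, and the attempt often activates or kills them.

Calling dissection day 0, remove the meninges, dissociate the cortices and seed two to three brains per poly-D-lysine-coated T75 in DMEM with 10% heat-inactivated FBS. Change the medium the next day, then every three to four days. Around day 12, shake at 180 rpm for one to two hours at 37°C. Plate 30,000 to 50,000 cells per well in coated eight-well glass chambers, using half glia-conditioned medium, and rest them for two days. Book two hours on day 14 for a pilot and full days on 15 and 16, repeating fortnightly.

Meanwhile, prepare myelin from adult brain on a 0.32/0.85 M sucrose gradient, label it with CFSE and wash thoroughly. On imaging day, load 50 nM LysoTracker Deep Red for 30 minutes, then switch to phenol red-free medium. At 37°C with 5% CO2, use a 60x or 100x objective and film one plane at one to two frames per second for two minutes, with minimal laser power.

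Record baseline movies, feed about 10 to 20 µg/mL myelin protein for an hour, wash, and image at 2, 6 and 24 hours. Use freshly stained sister wells for each time point, since prolonged LysoTracker exposure can disturb lysosomes, and include unfed controls. Take a z-stack after each movie to confirm that the myelin is inside. Ten to fifteen cells per condition from each of three preps will meet your target. Track with TrackMate and treat preps as your replicates.

If LysoTracker bleaches or changes with feeding, load fluorescent 10 kDa dextran overnight at 50 to 100 µg/mL and chase for four hours. An Alexa Fluor 647 conjugate is insensitive to pH and better for following the same cells throughout.

If you need LAMP1 itself and can afford packaging, move LAMP1-mCherry into single-stranded AAV-DJ with a CBh promoter. This standard capsid can give low, even expression in these cultures within two days, so add 5 × 10^4 vector genomes per cell on day 13 and keep the same bookings. Results vary between labs, so pilot that dose and threefold either side, check for trackable lysosomes, and compare Il1b and Nos2 expression with untreated cells. If it fails, use lentivirus and allow five extra days.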